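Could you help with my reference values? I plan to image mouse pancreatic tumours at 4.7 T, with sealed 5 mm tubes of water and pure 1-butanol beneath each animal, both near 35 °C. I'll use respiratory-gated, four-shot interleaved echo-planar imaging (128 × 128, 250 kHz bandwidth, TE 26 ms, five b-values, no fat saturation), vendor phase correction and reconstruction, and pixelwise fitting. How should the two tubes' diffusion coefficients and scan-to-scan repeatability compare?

Let's start with the liquids. At 35 °C we expect roughly 2.9 × 10⁻³ mm²/s for water and 0.6 × 10⁻³ for butanol. A degree of drift changes either by only 2–3%. At b = 1,000 s/mm², water keeps about 5% of its signal and butanol 55%, so water reaches the noise floor first, which we can handle by dropping its highest b-values.

Now we compare the readout with butanol's spectrum. At 200 MHz, its hydroxyl lies near water, its OCH₂ about 230 Hz away, and its other seven protons about 630–760 Hz away. Each shot collects 32 echoes at roughly 0.5–0.6 ms spacing, giving only 50–60 Hz per pixel along the phase direction. We therefore get copies displaced by about 4 and 11–15 pixels. Assuming a 32 mm field of view, the main signal moves 3–4 mm, most of a tube's width.

Could that cancel in the fit? All these protons belong to the same molecule, so a fixed, isolated distortion would preserve the decay. But the overlapping copies interfere, leaving weak pixels, and displaced signal may land on the mouse. The alkyl signal also gains over a third of a cycle between echoes, while phase correction generally assumes one frequency at each position. Butanol's beating signal can corrupt that correction and produce ghosts between shots. These errors can change with shimming, positioning and diffusion weighting, so we cannot count on cancellation.

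We should therefore expect water to read near 2.9 × 10⁻³ mm²/s and repeat within several percent, provided ghosts miss it. Butanol's true value is about fivefold lower, but its maps will probably be distorted and less repeatable despite its stronger high-b signal, with a bias that needs measuring. I would replace it with aqueous polyvinylpyrrolidone, calibrated at 35 °C, or first validate it against a conventional spin-echo diffusion scan with the animal present.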